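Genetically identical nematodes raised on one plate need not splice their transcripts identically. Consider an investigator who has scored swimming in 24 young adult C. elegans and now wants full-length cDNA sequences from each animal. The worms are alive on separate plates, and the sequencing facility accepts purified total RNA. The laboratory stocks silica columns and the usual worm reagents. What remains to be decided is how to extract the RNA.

RNA can be badly fragmented without any fall in yield. The customary warm incubation in detergent and proteinase K can do just this, probably because nucleases act while the cuticle slowly gives way. Subsequent shearing and column purification cannot repair the breaks. Bead-milling undigested worms recovers about as much RNA and leaves it essentially intact.

Place each washed worm in 350 µL of RLT containing 1% beta-mercaptoethanol, with a 5 mm RNase-free steel bead. Mill immediately in a TissueLyser at room temperature for 2 minutes at 20–30 Hz, reverse the rack, and repeat. Centrifuge for 3 minutes at full speed, mix the supernatant with an equal volume of 70% ethanol, and purify by RNeasy, eluting in the minimum volume.

These settings are starting points, and the evidence for integrity comes from pools, since one worm gives too little RNA for dependable checks. Pilot on three pools of about 30 worms, measuring yield by fluorometry and seeking an RNA Quality Number of at least 8 by capillary electrophoresis. Then inspect each individual's cDNA sizes and gene-body coverage.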